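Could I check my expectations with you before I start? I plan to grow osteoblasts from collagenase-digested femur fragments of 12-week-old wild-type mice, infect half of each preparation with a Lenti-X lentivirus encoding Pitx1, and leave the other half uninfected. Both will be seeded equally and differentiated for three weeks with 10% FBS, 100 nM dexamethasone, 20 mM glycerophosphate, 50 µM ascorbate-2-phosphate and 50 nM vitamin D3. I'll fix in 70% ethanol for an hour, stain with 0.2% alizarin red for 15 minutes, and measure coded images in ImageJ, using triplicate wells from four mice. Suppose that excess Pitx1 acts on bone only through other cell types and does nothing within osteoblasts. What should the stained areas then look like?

Alizarin red binds deposited calcium, so stained area reflects cell coverage, matrix production and the supply of phosphate. If Pitx1 does nothing within osteoblasts, a difference could arise only from something else that separates the two halves or from the other cells carried over from the digest. Those other cells should be a minor influence in an expanded, osteoblast-enriched culture.

The obvious difference is that only one half receives virus. Transduction, polybrene or antibiotic selection can slow primary cells, and poorer growth could mean less mineral. To mislead here, however, the injury would have to persist through equal reseeding and three weeks of differentiation, much of it spent at confluence. A replication-defective vector at a moderate dose usually leaves osteogenic capacity intact, so any effect should be small. A substantial deficit becomes plausible mainly if infection causes visible death, or if selection forces the infected cells through extra divisions.

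The medium could also supply signal of its own. Alkaline phosphatase releases phosphate from glycerophosphate, and at 20 mM this can deposit calcium phosphate without true bone nodule formation. Both halves receive the same medium and should have similar enzyme activity under this supposition, so that deposition would raise staining in both without separating them. It could conceal a real effect if the wells approached complete coverage, which makes it worth checking that the staining is unsaturated and nodular.

The stained areas should therefore be about the same in infected and uninfected wells, with paired ratios scattered around one and probably more variation between mice than between halves. Confirming Pitx1 overexpression would make that null result meaningful. An empty-vector arm would help attribute any difference that did appear, but its absence does not change the prediction.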